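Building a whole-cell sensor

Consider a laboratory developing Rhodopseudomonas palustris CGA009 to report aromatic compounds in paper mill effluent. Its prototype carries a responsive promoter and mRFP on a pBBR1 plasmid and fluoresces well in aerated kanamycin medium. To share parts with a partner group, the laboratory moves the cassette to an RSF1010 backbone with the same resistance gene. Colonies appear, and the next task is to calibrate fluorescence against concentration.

Build this sensor with gentamicin resistance and select at 300 µg/mL. Although kanamycin maintains pBBR1-mRFP in CGA009, an RSF1010 origin or lacZ cargo can leave fewer plasmids than chromosomes in a growing culture. The prototype therefore cannot validate its successor.

Before calibrating, time how quickly each antibiotic arrests wild type, then plate without drug and allow ten days for survivors. Prefer rapid, irreversible arrest. Next, run qPCR on mid-exponential total DNA from the finished sensor strain, dividing marker copies by chromosomal dxs copies. A ratio below one indicates poor maintenance.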